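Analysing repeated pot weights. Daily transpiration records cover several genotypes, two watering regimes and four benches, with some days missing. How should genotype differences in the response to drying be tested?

Compare genotypes by the soil water threshold at which transpiration starts falling, because large plants dry their pots sooner and confound comparisons by day.

- Divide each drying pot's daily transpiration by its genotype's watered mean, then by its own average ratio before stress.
- Fit a plateau and decline against the fraction of transpirable soil water, using a nonlinear mixed model with bench as a fixed block, random pot effects and continuous-time autocorrelation (corCAR1 in nlme).
- Test common against genotype-specific thresholds by likelihood ratio, and report confidence intervals.
- Leave missing days unfilled, and never count a multi-day loss as one day's transpiration.

If convergence fails, estimate each pot's threshold and run a blocked ANOVA. Without dry endpoint weights, test genotype by regime by time in a mixed model instead.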